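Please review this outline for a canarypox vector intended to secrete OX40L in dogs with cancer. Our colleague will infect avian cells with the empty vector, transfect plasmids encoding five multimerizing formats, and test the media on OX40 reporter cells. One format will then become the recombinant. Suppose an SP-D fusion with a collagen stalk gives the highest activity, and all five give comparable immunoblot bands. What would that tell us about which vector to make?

It would show that the fusion can engage and activate OX40, and that it is the best choice for making protein by that infection and transfection procedure. It would leave open which recombinant gives the most active medium, since that also depends on how much protein each virus yields.

The distinction matters with Copenhagen vaccinia in HeLa cells. There, SP-D–CD40L fusions with the 12-repeat collagen segment G79–P114 beat a collagen-free linker design in the plasmid screen at similar expression. As viruses they yield less protein, for unsettled reasons, and lose clearly. An anti-PDL1 single-domain antibody fused to CD40L keeps its activity when expressed from a virus, so with your different vector, cells and ligand, treat reversal as a risk to check.

I would amend the outline as follows.

1. Carry forward the winner and one structurally different runner-up, preferably an active format with a linker and no collagen. A near copy of the winner could share its weakness.
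2. Build both recombinants in parallel, using the same promoter and insertion site, and titre the stocks together.
3. Infect identically seeded cultures at equal doses in equal medium volumes. A multiplicity of infection (MOI) of 0.1 and a 48-hour harvest are the vaccinia conditions, and give you a starting point in permissive cells.
4. Compare serial dilutions of the media on the reporter cells, and immunoblot equal volumes for secreted fusion.
5. If the order flips and you need to know why, run both vectors at MOI 0.1 and 1 beside a matched plasmid screen, measuring virus yield too. Less protein at both doses despite equal virus yield points to poor production. A flip only at the low dose, or with less virus, points to dose or spread.

Select the candidate for further development by the activity that the two recombinants deliver.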